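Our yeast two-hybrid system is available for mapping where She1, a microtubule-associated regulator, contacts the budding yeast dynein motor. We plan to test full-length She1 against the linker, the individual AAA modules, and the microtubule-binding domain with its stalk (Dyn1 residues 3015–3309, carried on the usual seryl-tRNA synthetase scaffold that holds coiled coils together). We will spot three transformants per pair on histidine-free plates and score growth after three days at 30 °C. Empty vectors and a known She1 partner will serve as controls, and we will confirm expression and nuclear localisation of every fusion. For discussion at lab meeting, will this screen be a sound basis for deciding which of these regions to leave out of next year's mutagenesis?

Leaving a region out means trusting a negative, so what could keep a real contact from producing growth? A missing or cytoplasmic fusion could, but expression and localisation are being checked. The known partner shows that She1 works in the assay, and empty vectors expose self-activation. I can set those failures aside.

Are the fragments equivalent to the same regions in the motor? Only partly. AAA modules pack against their neighbours and form nucleotide sites between them, so an isolated module can be expressed and nuclear without presenting its native surface. A site spanning two modules would also be split. Because affinity depends exponentially on binding energy, losing just 1.4 kcal per mole weakens binding tenfold, which could turn growth into a blank spot. Three transformants would all share that defect.

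Does the scaffold make the microtubule-binding domain safer? It holds the stalk helices together, but it also fixes their register. In intact dynein, those helices slide during the nucleotide cycle, switching the domain between conformations with high and low microtubule affinity. One fusion will strongly favour one state, and I cannot tell which from the boundaries alone. If She1 prefers the other, as a regulator of motility plausibly could, a well-folded construct containing the true site could score negative. None of the controls tests this.

Could the missing microtubule matter too? She1 and dynein both bind the lattice, which holds them at high local concentration. A contact that is effective there may be too weak to drive a reporter, and the known partner need not be similarly weak.

My answer for lab meeting is that the screen can nominate regions but cannot soundly exclude them. I am confident that false negatives are a real risk, including for the scaffolded stalk, though I cannot predict which constructs will fail. Run it with the stalk fused in both high- and low-affinity registers, and keep negative regions eligible for mutagenesis unless binding tests with the intact motor rule them out.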